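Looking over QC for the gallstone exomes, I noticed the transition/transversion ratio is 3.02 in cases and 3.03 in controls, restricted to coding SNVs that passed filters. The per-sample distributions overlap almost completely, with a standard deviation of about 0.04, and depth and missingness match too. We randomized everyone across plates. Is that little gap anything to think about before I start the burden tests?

No, that gap is nothing to worry about, and you can start the burden tests. A ratio around 3.0 is what you expect for good coding SNV calls, and a difference of 0.01 is only about 0.3% of the value, or a quarter of your per-sample standard deviation. With enough samples it could reach statistical significance without mattering in practice. Matching depth and missingness, together with randomized plates, already cover the main reasons to suspect a technical difference.

I wouldn't adjust any filters to close it. Record both values in the QC summary and set up the analysis as usual:

- Include ancestry principal components, age and sex as covariates. SAIGE-GENE+ or REGENIE is a good choice if you have relatives or unbalanced case and control numbers.
- Fix your masks and frequency cutoffs before looking at results, for example loss-of-function alone and with damaging missense, at 1% and 0.1%.
- Run a rare synonymous mask alongside them as a routine negative control. Its QQ plot should follow the diagonal, which is more direct evidence of calibration for reviewers than Ti/Tv.

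When you draw the QQ plots, leave out genes with only a handful of carriers, since their discrete p-values can make a sound analysis look deflated.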